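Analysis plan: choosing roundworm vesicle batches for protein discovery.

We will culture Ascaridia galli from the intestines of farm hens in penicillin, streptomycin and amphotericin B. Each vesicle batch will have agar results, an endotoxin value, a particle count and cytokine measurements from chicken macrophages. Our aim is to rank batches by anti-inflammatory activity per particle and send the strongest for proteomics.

Counts and cytokine responses arise from everything that purifies with the vesicles. This can include gut-derived mycoplasma, which withstands the listed drugs and evades plating and endotoxin assays. Our ranking could therefore reflect contamination.

We will supplement washes with 10 µg/mL ciprofloxacin and maintain 5 µg/mL throughout culture. A batch will be ranked only if every daily harvest in it is negative by mycoplasma PCR and on agar. Because these doses are borrowed from Ascaris, we will first assess mycoplasma, motility and vesicle activity in cultures with and without the drug.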